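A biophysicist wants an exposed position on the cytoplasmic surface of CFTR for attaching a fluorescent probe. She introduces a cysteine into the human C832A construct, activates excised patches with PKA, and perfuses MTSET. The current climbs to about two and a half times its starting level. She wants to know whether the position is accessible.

C832A removes just one cysteine, leaving others available to react. Current equals channel number times unitary current times open probability, so modification anywhere can scale it. Let b represent background stimulation and s the new site's contribution. Assuming independence, the leak-subtracted after/before ratio is F = b × s. Hence s = F(mutant)/F(parent).

With b around two to three, her s is near one, leaving accessibility unproven. She should measure b in identically treated C832A, since laboratories' findings vary. MTSES irreversibly makes b small even at 50 µM, rendering the division unreliable.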